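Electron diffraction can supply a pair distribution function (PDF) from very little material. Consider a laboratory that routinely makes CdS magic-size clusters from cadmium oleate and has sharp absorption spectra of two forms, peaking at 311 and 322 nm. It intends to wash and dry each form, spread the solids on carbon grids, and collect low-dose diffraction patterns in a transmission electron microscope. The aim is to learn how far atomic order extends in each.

A PDF contains distances from every particle in the beam, including any created during sample preparation. Washing oleate-capped clusters can turn some into ordinary quantum dots, which make the specimen appear larger and more ordered with electrons just as with X-rays. Phenylacetate-capped clusters withstand washing, so the decisive choice comes before synthesis.

1. Make the cadmium precursor from phenylacetic acid.
2. Begin with the oleate conditions: 4:1 cadmium to elemental sulfur, 30 mmol/kg sulfur in octadecene, and 20 minutes at 180 °C under nitrogen. Adjust for the new precursor's solubility and reactivity, ending the heating before dots nucleate.
3. Incubate until absorption levels off. With oleate, about 20 hours at 4 °C yields the 311 nm isomer, and 60 °C yields the 322 nm isomer.
4. Rehearse washing on an aliquot. Three volumes of isopropanol per volume of toluene is the oleate recipe, but try an aprotic antisolvent too, since alcohols can favor the 311 nm form. Wash only enough to remove free ligand.
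5. Take spectra before washing, after every wash and after drying. Require a stationary peak about 10 nm wide, with nothing new at longer wavelengths.
6. Vacuum-dry quickly and measure promptly, controlling temperature through drying, storage and diffraction. Even solids can switch from 322 to 311 nm at 15 °C and back at 50 °C, so time this change in your material.
7. Record absorption again afterward. If the grid holds too little, use companion powder kept at the same temperature, remembering that it cannot reveal beam damage.

Sharp correlations should fade by 10–20 Å, and any beyond that suggest dots. Both isomers show peaks near 2.46 and 4.15 Å. Compare them at 5–17 Å, where the feature near 8 Å splits only for the 322 nm form.

Phenylacetate's advantage is qualitative and unexplained, and laboratories report mixed outcomes, so verify it through step 5. Matching spectra suggest, without proving, that both ligands give one core.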